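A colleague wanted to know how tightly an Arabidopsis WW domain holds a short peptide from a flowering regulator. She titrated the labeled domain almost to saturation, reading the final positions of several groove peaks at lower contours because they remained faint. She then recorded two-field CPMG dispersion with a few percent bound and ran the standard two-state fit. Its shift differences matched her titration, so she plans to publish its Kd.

The groove peaks stayed faint near saturation. Unless residual free-bound broadening explains that, the complex probably exchanges between conformations, raising its R2. A fit assuming equal R2 values compensates by shrinking the bound population, so Kd can come out tenfold high with correct shifts. She should take Kd from the titration and fix pB = [S − √(S² − 4PL)]/(2P), where P and L are total domain and peptide concentrations and S = P + L + Kd. She should then refit, floating free and bound R2 separately, and check that large bound values coincide with the faint peaks.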